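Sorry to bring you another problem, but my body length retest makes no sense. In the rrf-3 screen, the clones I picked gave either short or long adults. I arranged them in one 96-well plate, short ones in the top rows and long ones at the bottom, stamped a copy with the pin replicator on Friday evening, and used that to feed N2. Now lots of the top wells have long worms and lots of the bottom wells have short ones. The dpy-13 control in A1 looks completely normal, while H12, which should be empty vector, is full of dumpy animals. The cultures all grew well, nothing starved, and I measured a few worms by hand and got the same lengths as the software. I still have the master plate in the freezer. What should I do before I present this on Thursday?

Your copy is almost certainly rotated by 180 degrees, because either the plate or the replicator got turned round. That swaps A1 with H12, putting dpy-13 where you expected vector, and exchanges the top and bottom rows, exactly as you see. Your measurements are probably fine and just have the wrong names attached.

Keep the original file and remap a copy so that row A becomes H, B becomes G and so on, while column 1 becomes 12, 2 becomes 11 and so on. The worms in B3, for example, ate the clone listed at G10. Apply that to every well, then compare with the screen. Most clones with a phenotype should now go in the expected direction. Some will look normal, since N2 is less sensitive to RNAi than rrf-3.

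To confirm it, send A1, H12 and two or three other wells from the copy for sequencing today. Colony PCR with primers flanking the insert gives a same-day check, as A1 should give the small empty vector band and H12 the larger dpy-13 one. Test those two wells from the master too, scraping them while frozen, to show whether it was laid out correctly. If the copy is gone, try recovering bacteria from the feeding wells. Any clone that still goes the wrong way after remapping should be streaked out, sequenced and retested individually, in case the pins carried over a neighbour.

On Thursday, show the remapped results and say that the controls revealed a rotated plate, calling the identities provisional if the sequences aren't back. A fresh repeat from the master can follow the talk. For that one, mark A1 on both plates and the replicator, and leave an off-centre well without bacteria, so you can see the orientation as soon as the cultures grow.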